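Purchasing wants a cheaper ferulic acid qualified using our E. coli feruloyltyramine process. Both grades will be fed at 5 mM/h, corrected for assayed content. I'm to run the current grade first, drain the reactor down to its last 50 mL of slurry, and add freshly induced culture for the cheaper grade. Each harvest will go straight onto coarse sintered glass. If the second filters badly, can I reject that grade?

Unequal strength is the obvious objection, but the assay correction covers it.

The less obvious difference is that one precipitation starts from solution and the other amid leftover solid. Existing particles can capture the new growth and may spread it so thinly that the cake becomes fine and resistant.

That 50 mL amounts to crude seed, about 5% if the batch is a litre. Though the evidence is sparse, seeding at this level worsens feruloyltyramine filtration, probably through particle size. I could reject a perfectly good supplier because of the running order.

I'll empty and clean the reactor between batches, dissolving residues with pH 11 buffer and rinsing well. Both grades must then supersaturate and nucleate by themselves. Keeping the slurry would suppress the spike, but wouldn't raise the titer or prevent the passing respiration drop. I'll filter each harvest fresh, at equal volume and vacuum, and hold the grade responsible only if a difference in time or recovery repeats without seeds.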